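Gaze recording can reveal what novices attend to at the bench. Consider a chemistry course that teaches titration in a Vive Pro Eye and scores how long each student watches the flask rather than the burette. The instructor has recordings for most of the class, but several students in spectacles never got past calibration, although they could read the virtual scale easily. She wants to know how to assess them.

The customary response is to blame their prescriptions and assess them another way, but this gives up on trackable students. Spectacle frames can press the headset's lower light-blocking flaps over its infrared illuminators while leaving the scene visible. Turn these rubber flaps down, away from the lenses, ease the headset on, confirm that they stayed put, and recalibrate. Warm the headset beforehand to limit fogging. Informal experience suggests that most wearers will then calibrate, which a second appointment can confirm. Allow for larger gaze errors and more scatter when scoring them.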